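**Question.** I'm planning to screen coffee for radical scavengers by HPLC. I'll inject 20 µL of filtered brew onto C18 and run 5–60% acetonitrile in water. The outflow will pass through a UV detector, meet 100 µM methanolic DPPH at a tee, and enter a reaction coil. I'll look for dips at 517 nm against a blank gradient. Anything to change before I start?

**Best answer.** Whenever a reactive indicator shares an instrument with a separation, trace its route. Conditions meant only to separate molecules can alter them, and the altered form then gets mistaken for the sample's work.

That happens when people inject premixed DPPH and sample into a watery reversed-phase gradient. The run turns radical into DPPH-H, so scavenging reads high or the radical peak disappears. They have to raise the concentration until the ratio of the two forms plateaus, at roughly 2 mM depending on the system.

For that loss to occur, though, the radical has to undergo the separation. Your tee is downstream, so only coffee goes through the column, and your blank already covers baseline changes as the solvent shifts. Go ahead with 100 µM, and match the dips to the UV peaks as usual.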